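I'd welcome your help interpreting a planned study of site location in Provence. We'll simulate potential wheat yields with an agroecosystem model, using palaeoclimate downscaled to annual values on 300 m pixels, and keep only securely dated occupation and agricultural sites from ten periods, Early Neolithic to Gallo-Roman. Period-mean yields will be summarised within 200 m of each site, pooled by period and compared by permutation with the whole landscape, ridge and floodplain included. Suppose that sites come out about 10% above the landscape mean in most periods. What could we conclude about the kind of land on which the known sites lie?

I first want to know whether sites and landscape are measured alike. A 200 m radius covers about 13 hectares and a pixel covers nine, so each site value blends a few neighbouring pixels. That reduces variance but should hardly shift the mean, let alone by 10%. Using the same buffers for the random locations keeps the permutation comparable.

Next I wonder whether model error cancels. Both sides share the model and the period's climate, so a uniform proportional error drops out of the ratio. Errors tied to terrain would not, for instance if modern soil maps make the ridges poorer than they were before erosion. That could alter the size of the gap. To erase it, though, the model would have to be substantially wrong about which land is better, and thin ridge soils very probably yielded less than deeper lowland soils then as now.

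The other difference is that sites have to survive and be found. Ploughing and construction expose them on farmland, while woodland hides them and alluvium buries them. This could matter a good deal if I were inferring ancient preferences or the distribution of all settlement. But the question concerns where the known sites lie, and their manner of discovery doesn't make that description wrong. The whole landscape, ridges included, is a legitimate reference for it.

So, provided the permutations support the difference, I would conclude that in most periods the known, securely dated sites lie on land with modestly higher modelled wheat potential than the regional average, by about 10%. That is an average across sites, so it needn't hold for each one, or mean that they occupy the best arable land. I would report it in those terms, leaving open whether people chose these places for wheat and what they actually harvested.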